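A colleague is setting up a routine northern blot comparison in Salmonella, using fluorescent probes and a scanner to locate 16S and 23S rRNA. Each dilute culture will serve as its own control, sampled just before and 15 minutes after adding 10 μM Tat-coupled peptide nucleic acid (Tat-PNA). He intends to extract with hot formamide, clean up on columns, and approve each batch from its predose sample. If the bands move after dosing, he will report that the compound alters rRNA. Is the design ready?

The extraction needs to change. In dilute Salmonella treated with this dose of Tat-PNA, hot formamide gives a pronounced shift of the 23S and 16S bands, and the shift survives column cleanup. Untreated cells give normal bands by the same method. His predose samples would therefore pass, and his postdose samples would appear to show drug action. Yet treated cells extracted with lysozyme and RLT buffer give normal bands.

Pairing does not protect him, because only one member of each pair contains conjugate. Nor do specific probes help, since a blot records wherever the RNA ran in the gel.

He should revise the work as follows.

1. Add water, free Tat and scrambled conjugate arms. The scrambled conjugate also produces the formamide shift, whereas the other two controls miss it.
2. Use 4–5 × 10^6 cfu per sample at 10^6 cfu/ml, keeping the 15-minute treatment.
3. At each harvest, add RNAprotect Bacteria and wait 10 minutes at room temperature.
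4. Collect the cells at 21,100 × g for 20 minutes at 4°C.
5. Resuspend in TE, pH 8.0, with 0.5 mg/ml lysozyme. Incubate for 5 minutes at room temperature, vortexing three times for 5 seconds.
6. Mix in 3.5 volumes of RLT, add ethanol to 60%, and purify on miRNeasy columns.
7. Separate 60–100 ng on 6% polyacrylamide containing 7 M urea in 1× TBE, and stain with SYBR Gold.

Steps 5 and 6 are the essential change. Whether the benefit comes from gentle lysis or from the guanidinium in RLT is unsettled, so he should retain both. Together they work and supply RNA adequate for northern blotting.

My recommendation is to prepare both time points with lysozyme and RLT, inspect the postdose rRNA for each conjugate before approving a batch, and use those preparations for the blots.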